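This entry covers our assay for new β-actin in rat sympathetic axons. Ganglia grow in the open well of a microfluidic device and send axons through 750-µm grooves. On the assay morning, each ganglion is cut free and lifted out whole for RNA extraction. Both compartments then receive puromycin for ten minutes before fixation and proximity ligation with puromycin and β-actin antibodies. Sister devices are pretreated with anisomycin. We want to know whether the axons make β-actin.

Attached cell bodies can contribute axonal puncta within 15 minutes, so intact neurons require axon-only puromycin and crossover checks in both directions. These ganglia were removed before labelling, so dosing both compartments is appropriate.

1. Count puncta per tubulin-positive area at matched distances from the grooves, so that fields are comparable.
2. Count the anisomycin devices identically, because they define background.
3. Compare the densities across independent cultures. Report a consistent excess over background as axonal synthesis, since no cell bodies were present to supply labelled protein.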